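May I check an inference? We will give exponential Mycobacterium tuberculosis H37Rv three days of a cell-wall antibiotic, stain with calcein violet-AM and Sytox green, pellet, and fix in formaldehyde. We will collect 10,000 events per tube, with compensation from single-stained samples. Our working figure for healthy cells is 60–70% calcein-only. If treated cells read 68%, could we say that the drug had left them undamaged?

Most people would ask about spillover between the dyes, but your single stains cover that. I am more interested in a benchmark that seems to concede a third of the signal to preparation. Physically retained labels often defy such expectations. Short DNA, for example, stays with mildly fixed p53 protein through a detergent gel that should remove it, and nobody knows how.

Your dyes likewise withstand formaldehyde, so your benchmark is too low and could conceal real damage.

You couldn't call the cells undamaged. Healthy, exponential H37Rv gives about 90–95% calcein-only and 0–5% Sytox-only, at least in one laboratory's hands. Age also lowers the live figure, so process an untreated culture of the same age and wrap the Sytox boundary around its stained live cluster. Apply that gate to the treated cells, and judge the drug by the difference.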